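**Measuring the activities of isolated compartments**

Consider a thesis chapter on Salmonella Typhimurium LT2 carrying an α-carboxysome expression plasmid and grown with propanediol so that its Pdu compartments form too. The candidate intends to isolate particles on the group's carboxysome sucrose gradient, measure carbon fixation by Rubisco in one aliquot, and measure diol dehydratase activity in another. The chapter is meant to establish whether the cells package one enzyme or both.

This design would give a misleading answer. In co-expressing LT2, material purified as carboxysomes fixes carbon but shows no detectable diol dehydratase activity. Material purified as Pdu compartments has dehydratase activity and no detectable Rubisco activity. Either looks like a complete harvest, with intact polyhedra of roughly 120–130 nm and carboxysome shell proteins present. The candidate needs both purifications.

1. Divide the culture before breaking the cells, so that the starting material matches. Leave each protocol as written, since a common lysis or hybrid method has not been shown to recover both populations.

2. Sonicate the first portion in Tris, EDTA, magnesium and bicarbonate buffer with 10% CelLytic B. Remove debris at 12,000 × g and sediment the particles at 47,000 × g. Resuspend them, centrifuge through 10–50% sucrose for 30 minutes at 105,000 × g, and take the 40% fraction.

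3. Lyse the second portion in a 2:3 mixture of Tris, KCl, magnesium and propanediol buffer and B-PER II, with lysozyme and DNase I, for 50 minutes at room temperature. Remove debris at 12,000 × g and sediment for 20 minutes at 20,000 × g. Wash, resuspend and reclarify.

4. Measure carbon fixation and diol dehydratase activity in each preparation, using equal amounts of protein. Activity appearing mainly in the Pdu material is what the gradient alone would have under-reported.

Why should such similar particles be recovered so differently? The enzymes probably reside in largely separate particles, with each procedure selecting one population for reasons that are unknown. It is also possible that each procedure damages the other compartment. The choice of design does not depend on which account is right, because the pair of purifications recovers both activities in either case. The chapter should present all four measurements and draw its conclusions from them together.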